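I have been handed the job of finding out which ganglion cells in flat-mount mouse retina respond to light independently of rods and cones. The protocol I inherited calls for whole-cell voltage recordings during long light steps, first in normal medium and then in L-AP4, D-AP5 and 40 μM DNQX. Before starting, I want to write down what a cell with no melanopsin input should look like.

My instinct says flat, but that assumes DNQX fully blocks the kainate receptors serving OFF bipolar cells. If some keep working, light will withdraw excitation that persists in darkness. I should therefore predict a small, sustained hyperpolarization and perhaps an offset burst.

I'll add 1 μM ACET, which blocks GluK1 receptors, before expecting a nearly flat trace or crediting melanopsin. Quiet population spike recordings can't reassure me, since they could miss this. Labs get different results, so I'll compare late-step voltage before and after ACET myself, with time-matched controls for slow wash-in.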